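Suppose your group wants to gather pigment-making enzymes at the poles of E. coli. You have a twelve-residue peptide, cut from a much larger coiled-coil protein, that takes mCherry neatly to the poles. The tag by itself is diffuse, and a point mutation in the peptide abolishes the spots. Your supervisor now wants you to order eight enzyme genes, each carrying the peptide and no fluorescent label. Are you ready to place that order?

Most people would trust the spots, but the new constructs discard something the peptide may need. Apparently mCherry can pair weakly enough to pass as monomeric, yet replace a missing coiled coil. Your controls show only necessity. Evidence for this effect is limited, so test it. At matched protein levels, compare the peptide on monomeric superfolder GFP, V206K, with the dimerizing variants V206A and N149Y. If the monomeric fusion localizes, proceed. If only the dimerizing fusions do, and free tags stay diffuse, plan to give monomeric enzymes a dimerizer, such as a leucine zipper.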